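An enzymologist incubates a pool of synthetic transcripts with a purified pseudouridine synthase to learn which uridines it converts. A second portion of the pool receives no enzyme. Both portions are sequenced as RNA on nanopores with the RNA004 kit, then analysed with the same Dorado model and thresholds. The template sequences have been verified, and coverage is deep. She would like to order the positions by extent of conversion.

On RNA004, a pseudouridine is usually basecalled as U, and the evidence for it lies in Dorado's separate modification call. Conversion can therefore be complete with scarcely any U-to-C errors. A filter inherited from RNA002 that demands those errors could reject the enzyme's best substrates, while counting C reads could credit it with misalignments.

Consider, then, only reference-matching reads labelled modified or canonical, at least 20 per position. Their modified fraction, p, contains true detections plus false alarms. False alarms depend on the nine bases the pore model spans, so the untreated pool gives their rate, b, for each centred 9-mer. The signal attributable to the enzyme is approximately p − b. Rank positions by this difference, retaining those at 20% or above.

Subtraction cannot remove interference from a converted neighbour, so treat candidates within five bases of each other as uncertain, along with low-complexity stretches. Confident assignments need independent evidence, such as chemical mapping. Other groups' findings vary, so verify the response with matched modified and unmodified oligonucleotides, including mixtures for partial conversion.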